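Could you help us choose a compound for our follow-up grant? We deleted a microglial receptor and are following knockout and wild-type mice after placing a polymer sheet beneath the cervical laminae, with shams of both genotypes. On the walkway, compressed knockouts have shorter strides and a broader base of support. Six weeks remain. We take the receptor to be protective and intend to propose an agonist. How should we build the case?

Paw prints arise from both what a mouse can do and what it finds comfortable. If your deletion protects motor pathways but increases pain, guarding could produce these prints, and an agonist could push motor function the wrong way. Establish the direction first.

1. Add sensory testing to fortnightly walkway sessions in all four groups. After an hour's acclimatization, count withdrawals to ten 0.4 g von Frey applications per paw. Average three tail flick latencies too, since thermal changes can come earlier. Acknowledge any missing baselines.

2. At the endpoint, measure speed in 25–30°C water, where paws bear little load. Use only uninterrupted swims clear of the walls.

3. Start rotarod only then, because practice might serve as physiotherapy. Give five daily 30-minute slow sessions, then average three 3.5–35 rpm trials, stopping at 500 seconds.

4. Compare each genotype with its shams. Poorer knockout performance on both tasks supports your agonist. Better performance with hypersensitivity suggests guarding and undermines the motor rationale.

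This explanation has limited direct support, so see whether a non-sedating analgesic improves their walking before you submit.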